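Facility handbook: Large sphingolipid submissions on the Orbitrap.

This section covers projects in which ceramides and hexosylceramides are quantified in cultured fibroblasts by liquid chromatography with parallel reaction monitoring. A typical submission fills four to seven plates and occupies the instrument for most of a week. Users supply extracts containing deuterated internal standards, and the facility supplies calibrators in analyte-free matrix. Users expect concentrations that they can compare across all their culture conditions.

1. Schedule a complete calibration series with every plate, at regular intervals. Response ratios can change over days even with co-eluting labelled analogues, and high mass resolution is no assurance against this.
2. Randomise conditions and spread about six pooled controls through each plate. This separates treatment from timing and makes drift visible.
3. Fit area ratio = a + b × concentration to each series, weighted by 1/concentration. Separate fits reveal slope changes that a combined fit would leave in the results.
4. Accept discovery curves with r² above 0.99 and at least six calibrators within 25% of nominal, because a poor curve biases its neighbours. Regulated work needs tighter limits.
5. Above all, calculate concentration = (area ratio − a)/b from the accepted series nearest in injection time. An older curve understates results by about 15% if the slope has since fallen 15%.
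6. Chart slopes and controls over time for each lipid class, since some classes need no correction and drift direction is unpredictable. Release data when controls show no trend or steps and their coefficient of variation is within 25%.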